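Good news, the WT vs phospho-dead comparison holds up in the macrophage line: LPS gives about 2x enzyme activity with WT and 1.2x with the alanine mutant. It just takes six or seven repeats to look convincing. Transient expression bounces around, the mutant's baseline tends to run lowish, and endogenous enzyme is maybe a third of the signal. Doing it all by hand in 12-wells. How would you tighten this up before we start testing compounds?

I'd knock out the endogenous enzyme and put WT and mutant back stably, which tackles both the background and the variable expression. Your effect may be cleaner than it looks: if a third of the baseline is endogenous and that doubles, a completely unresponsive mutant would still give about 1.3x.

1. Make the knockout with Cas9 RNPs, keeping a well-edited pool or two or three clones. Check that the LPS response survives, for example by TNF release. If the enzyme is essential, introduce guide-resistant cDNA first.

2. Add the constructs by lentivirus at an MOI of about 0.3, and sort or select pools with matched, near-endogenous expression. EF1a or PGK is less prone to silencing than CMV. This also avoids transfected DNA preactivating the cells. Include empty vector, and freeze plenty of early vials.

3. Check the mutant's low baseline while the knockout is under way, by measuring activity per amount of enzyme. Subtract the empty-vector signal first, since endogenous enzyme can make a weak mutant look healthy. If the gap disappears, it was expression. If it persists, see whether phosphatase treatment brings WT down to match, which would indicate basal phosphorylation. Otherwise, the substitution probably impairs the enzyme. A modest deficit is workable, but try glutamine and cysteine if it's large. Glutamine keeps the polarity that alanine loses, though it won't suit every site, so use whichever comes closest to WT at rest.

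4. Fix the stimulation conditions with one dose and time course, covering roughly 1 to 100 ng/ml LPS and 15 minutes to 4 hours. Stick to one lot each of LPS and serum, and keep phosphatase inhibitors in the lysis buffer if the assay tolerates them.

5. Move to 96-well plates and a multichannel pipette if sensitivity allows. Use three or four wells per condition, fill the edges with PBS, match DMSO at about 0.1%, and keep the assay in its linear range.

Before testing compounds, look for clear separation on three separate days, with a Z' near 0.5 for single-well screening. Screen in WT with a viability readout, then use the mutant to check whether hits depend on the site.

Allow six to eight weeks for the lines. If you need to start sooner, use stable pools with siRNA against the endogenous 3' UTR.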